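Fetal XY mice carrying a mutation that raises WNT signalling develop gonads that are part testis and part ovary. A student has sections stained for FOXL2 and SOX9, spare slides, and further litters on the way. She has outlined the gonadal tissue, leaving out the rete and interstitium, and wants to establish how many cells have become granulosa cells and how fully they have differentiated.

Raised WNT with incomplete reversal is the telling detail. It recalls Znrf3 mutants, in which Pax8-expressing supporting-like cells (SLCs) expand and turn on ovarian genes.

**1. Why can she not simply count FOXL2-positive, SOX9-negative nuclei within her outlines?**

Feminised SLCs share that profile and appear to extend into the ovarian poles, well inside her outlines. Uncommitted precursors also linger. The excess could be substantial, although its size in sections is unknown.

**2. How should she stain and score the spare slides?**

She should combine FOXL2, SOX9 and PAX8, with NR5A1 defining somatic tissue. Mesonephric tubules verify PAX8 staining, but negative-control background must set the threshold, because Foxl2-rich SLCs express Pax8 most weakly.

She tallies each pole, the centre and the mesonephric border separately. FOXL2 cells lacking SOX9 and PAX8 are candidate granulosa, those with PAX8 are possible SLCs, and those with SOX9 but no PAX8 are mixed. She calculates 100 × candidates / somatic cells, then repeats this with all FOXL2-positive, SOX9-negative cells. The difference indicates ambiguity without giving strict bounds. Since SOX9 and FOXL2 proteins seldom coexist, she checks neighbouring sections for mixed identity using Sox9/Fst or Col18a1/Sulf1.

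**3. What would justify a firm claim about proportions and differentiation?**

She needs whole transcriptomes, because this staining is unvalidated and no known marker cleanly divides these types. She should sequence single cells from individual gonads, cluster them with XX and XY controls of the same stage and strain, and count granulosa cells, SLCs and precursors separately.

Next she ranks genes by area under the ROC curve for wild-type granulosa versus other XX cells. She adds them sequentially to a generalised linear model, retaining those that improve cross-validated discrimination until it plateaus, at roughly 25–50 genes. After repeating this for Sertoli cells among XY cells, she plots both scores for every supporting cell. She reads them alongside the clusters, since SLCs can score highly as granulosa, and checks that E14.5 wild-type testes have almost no mixed cells.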